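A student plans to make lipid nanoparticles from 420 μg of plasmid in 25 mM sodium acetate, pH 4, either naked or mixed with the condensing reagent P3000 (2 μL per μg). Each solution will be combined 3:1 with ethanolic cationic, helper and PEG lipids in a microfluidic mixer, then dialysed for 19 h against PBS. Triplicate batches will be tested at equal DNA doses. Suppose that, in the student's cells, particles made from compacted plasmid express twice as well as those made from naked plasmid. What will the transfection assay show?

The assay compares expression from equal amounts of DNA, so the outcome depends on whether the P3000-treated plasmid really enters the mixer in compacted form. One might wonder whether acetate at pH 4 would prevent condensation or make the complexes aggregate.

Condensation is mainly electrostatic, with a cationic reagent neutralising the DNA backbone so that it can fold up. For acidity to prevent this, one partner would have to lose its charge. Backbone phosphates have a pKa of roughly 1 and remain negative at pH 4. Some cytosine and adenine bases become protonated, but the DNA is still strongly anionic. Although the composition of P3000 is proprietary, the amine groups typical of condensing reagents stay charged, or become more so, as the pH falls. The same attraction is what lets cationic lipids capture DNA in this buffer.

Aggregation is also unlikely to be caused by the buffer. At 25 mM and pH 4, acetate contributes little ionic strength, which favours binding between opposite charges while preserving repulsion between similarly charged complexes. The reagent is being used at its usual ratio of 2 μL per μg, which comes to 840 μL for 420 μg of plasmid. There is therefore good reason to expect compact complexes at the mixing step.

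Both preparations then receive the same lipids, mixing and dialysis. PEG lipid limits particle aggregation, while dialysis removes the ethanol and brings both to physiological pH before they meet the cells. Testing at equal DNA doses accounts for differences in overall recovery.

The assay should show about twice as much expression from the P3000 particles as from the naked-plasmid particles, with ordinary batch-to-batch scatter around that ratio.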